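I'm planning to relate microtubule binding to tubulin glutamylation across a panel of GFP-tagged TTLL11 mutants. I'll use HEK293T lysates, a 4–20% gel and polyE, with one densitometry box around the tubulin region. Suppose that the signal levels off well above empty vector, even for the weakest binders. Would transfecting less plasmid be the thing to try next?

**Best answer**

First ask what is in that box. Whenever one zone of a separation is given one name, everything else that ends up there inflates the total. With aggregated synuclein, for example, dense non-fibrous clusters can sink to the same sucrose layer as fibrils and get counted as fibrils.

Your box is that layer. Besides α- and β-tubulin, it holds an unidentified TTLL11 substrate that runs between them and stays glutamylated when microtubule binding is mutated. That puts a floor under your readings, which you could mistake for binding-independent activity on tubulin. If it supplied, say, 40% of the wild-type signal, a true activity of 20% would read as 52%.

Change the gel before the transfection. Use 10% acrylamide at 74:1 acrylamide:bis, with 375 mM Tris at pH 9 and 0.1% Sigma L5750 SDS. Find both tubulins with their own antibodies, since the first polyE band below α may be the unknown protein. Plot the verified β signal, normalised to total tubulin, against binding, and report the middle band separately.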